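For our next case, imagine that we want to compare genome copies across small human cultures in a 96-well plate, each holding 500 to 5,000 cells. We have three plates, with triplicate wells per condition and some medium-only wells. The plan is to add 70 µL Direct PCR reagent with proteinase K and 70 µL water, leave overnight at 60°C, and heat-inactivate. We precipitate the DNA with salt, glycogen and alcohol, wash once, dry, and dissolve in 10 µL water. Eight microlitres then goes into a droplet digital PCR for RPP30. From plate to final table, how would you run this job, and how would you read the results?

If this job gave a wrong answer despite clean blanks and good droplets, I would suspect the precipitation. Medium-only wells reveal contamination but cannot reveal loss, so half a lost pellet reads as half as many cells. You have roughly 3 to 33 ng of DNA per well, which glycogen should carry down well. Occasional lost or poorly dissolved pellets are plausible, but a false twofold effect would require one condition to recover half as much consistently. That is unlikely with conditions spread across plates, although recovery could blur a 20% difference.

Saturation is not a concern. Diploid cells would supply at most 800 to 8,000 RPP30 copies per 20 µL reaction, roughly 0.03 to 0.35 per droplet.

I would remove the medium without losing cells, add the diluted reagent with a fixed nonhuman DNA spike to track recovery, and seal tightly overnight. Include a known cell dilution series. Inactivate as the supplier directs, typically at 85°C for 45 minutes. Transfer to low-bind tubes or deep wells, since 140 µL plus salt and 2.5 volumes of ethanol will overflow a standard well. Precipitate with about 20 µg glycogen, spin hard, wash with 70% ethanol, dry briefly and dissolve thoroughly. Then run RPP30 and the spike in duplex.

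For a 20 µL reaction, recovered copies per well equal copies per microlitre times 20 times 10/8. Tabulate plate, well, condition, accepted droplets, recovered copies, spike recovery, corrected copies and the ratio to that plate's control. Flag wells with poor recovery, and check that blanks are near zero and the cell series is proportional.

I expect this to give a sound relative comparison. Divide by two for diploid genome equivalents, but treat those as cell numbers only if RPP30 copy number and cell-cycle distribution justify it.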